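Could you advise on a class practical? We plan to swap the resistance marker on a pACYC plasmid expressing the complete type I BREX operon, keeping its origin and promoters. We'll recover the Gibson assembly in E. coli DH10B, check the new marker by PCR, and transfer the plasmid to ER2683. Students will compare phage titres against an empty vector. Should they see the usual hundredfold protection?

Altered expression is the usual worry with a rebuilt vector, but you are keeping the origin and promoters.

I'd look instead at the stopover, where a functioning system is propagated in another host and never rechecked. Anything that slows its carrier gives an advantage to variants that undo it. Slow yeast living on a split essential gene, for instance, can regain the whole protein overnight without plasmid selection, probably because recombinants outgrow the rest.

Your equivalent would be a resistant cell with a broken operon. Students could find similar titres on both strains and decide that BREX does nothing.

Expect weak or absent protection with this plan. Assemblies of this operon recovered in DH10B carry inactivating mutations, probably because the active system harms that strain. Transform the reaction straight into ER2683, which gives correct constructs, and select for your new marker. Sequence several whole plasmids, confirm protection beside the original plasmid in three biological replicates, and keep the class stock in ER2683.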